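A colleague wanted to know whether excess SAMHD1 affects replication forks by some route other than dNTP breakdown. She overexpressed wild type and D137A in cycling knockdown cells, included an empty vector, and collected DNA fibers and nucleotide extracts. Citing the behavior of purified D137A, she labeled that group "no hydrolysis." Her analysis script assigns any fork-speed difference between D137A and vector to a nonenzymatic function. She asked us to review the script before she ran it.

The script could mistake a nucleotide shortage for a nonenzymatic function. D137A impairs regulation while sparing the catalytic site, so in overexpressing cells it can lower dNTPs part of the way to wild-type levels, despite its inactivity in vitro. She should base the comparison on equally expressed D207N, which disables catalysis itself. Because reports on this behavior conflict, she should also measure her own extracts, checking where D137A falls and whether D207N matches vector, before attributing any change in fork speed to a mechanism.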